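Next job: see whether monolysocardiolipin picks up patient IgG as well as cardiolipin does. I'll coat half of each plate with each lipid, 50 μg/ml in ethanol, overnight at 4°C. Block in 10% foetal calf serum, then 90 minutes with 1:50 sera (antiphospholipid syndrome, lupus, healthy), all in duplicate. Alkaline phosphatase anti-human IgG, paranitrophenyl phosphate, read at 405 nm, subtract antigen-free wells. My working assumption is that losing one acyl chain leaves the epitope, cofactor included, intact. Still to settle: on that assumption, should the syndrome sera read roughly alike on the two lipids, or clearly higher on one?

The anticardiolipin ELISA relies on a lipid that dries from ethanol onto plastic, stays there through aqueous incubations, and presents an anionic surface. That surface gathers β2-glycoprotein I from the calf and patient sera, and the bound protein is the main target of syndrome IgG. Since the epitope is assumed intact, the question is whether monolysocardiolipin makes a comparable coat.

One possible difficulty is loss during washing, because familiar lysolipids are fairly soluble and are readily extracted by albumin. Those lipids have only one acyl chain, however. Monolysocardiolipin keeps three long chains, along with both phosphates, and remains a very poorly soluble, membrane-forming lipid. Assuming 50 μl per well, the 2.5 μg applied is roughly ten times what a monolayer requires, so most of it would have to leave before coverage became limiting. Somewhat greater loss than with cardiolipin is possible, but stripping on that scale is unlikely in detergent-free buffers.

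Equal masses also supply unequal numbers of molecules. With molecular weights of roughly 1,190 and 1,450, the monolyso wells receive about 20% more. Because both lipids are in excess, signal depends mainly on accessible surface and bound cofactor, and this small difference should not produce a clear preference.

On the stated assumption, the syndrome sera should read roughly alike on the two lipids after blank subtraction, with anticardiolipin-positive samples well above healthy sera on both. Individual sera may differ modestly, and lupus sera will vary with their antiphospholipid antibody status. The planned coating is suitable, with the usual detergent-free washes.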